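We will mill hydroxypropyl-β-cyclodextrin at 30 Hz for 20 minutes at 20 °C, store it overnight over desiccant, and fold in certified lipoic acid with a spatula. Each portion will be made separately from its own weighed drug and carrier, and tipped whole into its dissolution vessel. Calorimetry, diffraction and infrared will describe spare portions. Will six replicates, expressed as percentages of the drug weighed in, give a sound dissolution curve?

Reviewer's comment: Uneven mixing would be the usual objection, but each portion is used whole. More interesting is the pairing of a fragile drug with tests that share a blind spot. Such tests agree even when wrong. When lipoic acid is milled with cyclodextrin, about 40% can disappear while all three suggest complexation, and dissolution then looks incomplete.

That loss requires the drug to be in the mill. Here only the carrier goes in, and the drug joins it the next day by hand.

The weighed amount is therefore the right denominator. Run the six vessels as proposed, divide dissolved drug by each vessel's own weighed dose, and report the mean and standard deviation at each time.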